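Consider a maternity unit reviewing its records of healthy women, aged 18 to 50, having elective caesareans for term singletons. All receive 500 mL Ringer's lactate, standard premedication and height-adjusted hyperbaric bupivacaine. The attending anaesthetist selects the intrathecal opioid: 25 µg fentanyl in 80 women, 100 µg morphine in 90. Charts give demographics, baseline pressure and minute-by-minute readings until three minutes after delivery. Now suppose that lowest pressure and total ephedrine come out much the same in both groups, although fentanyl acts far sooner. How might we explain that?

It helps to start with what lowers the pressure. Bupivacaine blocks preganglionic sympathetic fibres within minutes, and a block high enough for caesarean, around T4, covers most of the sympathetic outflow. Vascular resistance falls and blood pools, with the uterus adding some caval compression. Both groups receive the same dosing scheme and fluid, so they share this main cause.

Fentanyl does act within roughly five to ten minutes, whereas morphine takes thirty to sixty or more, so your window probably compares an active opioid with one that has barely started. However, that onset describes analgesia in the dorsal horn. Fentanyl improves the quality of the block, but adds little sympathetic blockade to what bupivacaine has already produced.

I did consider whether treatment could hide a difference, since anaesthetists give ephedrine as pressure falls and so limit the nadir. But if fentanyl caused appreciably more hypotension, holding the same nadir should have taken more ephedrine. Similarity in both measures argues against that, and readings every minute are unlikely to miss a substantial fall.

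The other concern is that the anaesthetist chose the opioid, so the choice may travel with habits such as tilt or the threshold for treatment. To conceal an important effect, those habits would have to oppose it by about the right amount on both outcomes. In healthy elective patients on a standard regimen, with baseline characteristics you can compare, that is unlikely, although a small difference could be blurred.

The likeliest explanation is therefore that early hypotension is governed by the bupivacaine sympathetic block, and neither opioid at these doses adds much to it. Faster analgesia need not mean a greater fall in pressure. You can reasonably report no evident difference in lowest pressure or ephedrine requirement up to three minutes after delivery, with the confidence intervals showing how large a difference remains possible.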